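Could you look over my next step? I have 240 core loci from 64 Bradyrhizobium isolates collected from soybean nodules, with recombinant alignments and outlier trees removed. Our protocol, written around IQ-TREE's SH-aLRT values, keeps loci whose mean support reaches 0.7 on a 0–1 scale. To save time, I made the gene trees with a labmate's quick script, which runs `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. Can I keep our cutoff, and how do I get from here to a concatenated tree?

A hasty locus list would get the scale wrong, because your tree files report support from 0 to 100 and your cutoff is written for 0 to 1. Once you convert the scores, you can use 0.7 as usual.

A borrowed script causes real trouble when it swaps in FastTree. That program's SH-like supports run much higher than SH-aLRT values, so an inherited cutoff can let almost every locus through. Your command calls IQ-TREE with `-alrt 1000`, which gives the very statistic your protocol expects. Fast searching is suitable for this job, and there is nothing to recalibrate.

1. Keep the gene trees you have. The script already selected a model for each alignment, and you have finished the recombination and outlier screens.
2. For each tree, add up the internal branch supports and divide by their number. Count the zeros, since omitting them would flatter poorly resolved loci. Divide the result by 100.
3. Retain the loci that score at least 0.7.
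4. Plot all 240 scores and note the fraction retained, so that you know how selective the filter was for these isolates.
5. Concatenate the retained alignments and analyze them in IQ-TREE with model selection. Run several independent searches, because a single search can settle on a local optimum, and keep the tree with the best likelihood.
6. Build a tree from all 240 screened loci in the same way and compare the two. Agreement tells you little if hardly any loci were removed. Where they disagree, report the conflict, since filtering by support is not established to improve species-tree accuracy.
7. In your methods, give the program, the selected models, the cutoff and the retained fraction together.

You can start averaging the supports in your existing files today.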